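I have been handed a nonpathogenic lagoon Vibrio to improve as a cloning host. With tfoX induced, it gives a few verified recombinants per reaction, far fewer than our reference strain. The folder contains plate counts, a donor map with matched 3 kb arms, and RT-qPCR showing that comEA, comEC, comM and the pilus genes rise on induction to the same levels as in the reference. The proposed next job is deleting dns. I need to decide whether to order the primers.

Would adding qstR be worth trying first? That helps when TfoX is supplied but QstR is scarce, leaving uptake and integration genes underexpressed. Here comEA, comEC and comM already reach reference levels. They need QstR to do that, so the cells evidently have enough, and there is no reason to delay for another plasmid. With induction normal, donor degradation is a sensible suspect. I will order the primers, delete dns, and compare mutant and parent with equal donor amounts, scoring resistant colonies per viable cell across replicates.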